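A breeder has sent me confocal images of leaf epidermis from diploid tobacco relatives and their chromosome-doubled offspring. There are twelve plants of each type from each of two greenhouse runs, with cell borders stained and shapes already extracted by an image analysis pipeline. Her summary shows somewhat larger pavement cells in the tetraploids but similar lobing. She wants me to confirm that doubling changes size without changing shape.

My first priority is to trace a set of cells chosen without the pipeline. I will get the files renamed to hide ploidy, lay a diagonal over each field in ImageJ, and outline every cell it touches that is complete and in focus, however awkward. My target is 60 to 100 cells per ploidy in each run, drawn from all twelve plants.

My reason is that automatic outlining can fail most often on large, strongly lobed cells. The tetraploids may have more of those, in which case her summary could understate the size increase and miss a shape change altogether. Running both groups with equal settings gives no protection, and reanalyzing her numbers would carry the omission forward. I cannot apply a single correction factor either, because the error may vary with shape.

From my outlines I will take area, circularity as 4π × area / perimeter², and solidity as area / convex hull area. Smaller ratios usually mean stronger lobing.

Next I will put the pipeline's boundaries over the raw images and count the eligible cells it ignored or cut apart at each ploidy. I will compare our distributions, especially at high area and low circularity. My diagonal will overrepresent big cells anyway, so the fairer test is whether, among my own cells, those it ignored are larger or more lobed than those it kept. Where we both measured a cell and disagree, the issue is how the edge was drawn.

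Then I will estimate tetraploid minus diploid under each method, with plants as replicates. Shape-dependent detection or conflicting estimates will mean she gets my measurements. Automated lobe counts, widths and any PCA can accompany them, labeled as covering only recognized cells. I will confirm unchanged lobing only if my confidence interval excludes a difference she would care about.

This concern rests on a little evidence from Arabidopsis and may not apply to her plants. If the pipeline correctly captures nearly everything and matches my tracings from the simplest cells to the most complex, its output will do.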